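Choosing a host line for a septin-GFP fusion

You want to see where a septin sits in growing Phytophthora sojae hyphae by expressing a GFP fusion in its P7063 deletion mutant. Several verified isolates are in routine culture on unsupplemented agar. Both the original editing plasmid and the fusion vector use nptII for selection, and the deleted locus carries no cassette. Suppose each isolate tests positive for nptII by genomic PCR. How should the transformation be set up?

What to notice: The isolates have been growing without G418. Under those conditions resistance is often lost, probably through silencing, while the PCR stays positive. Changing vectors because of that band may be wasted work.

Action: Plate each isolate on 50 μg/ml G418 with wild-type and resistant controls. Exclude any showing the slightest growth, or expect many false positives. Keep a sensitive isolate in which RT-PCR detects actin but no nptII, with resistant-line RNA as the positive control. Introduce the fusion, synonymously altered at the guide sites, on its nptII vector, and select at that same dose. Process an aliquot of those protoplasts identically, omitting the plasmid.

Is this certain to work? You can rely on it for CRISPR replacement in a P7063 Avr1b-1 knock-out. Equal reliability with a septin mutant and a GFP vector hasn't been established, and your support will be colonies that appear only with plasmid. If no isolate gives a blank control, another marker is the first thing to try. When the control is blank, purify, genotype, confirm expression and start imaging.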